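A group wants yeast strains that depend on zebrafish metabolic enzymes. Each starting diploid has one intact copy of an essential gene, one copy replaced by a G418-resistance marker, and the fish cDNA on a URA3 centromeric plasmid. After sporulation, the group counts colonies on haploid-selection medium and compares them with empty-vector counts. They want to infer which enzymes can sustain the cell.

Suppose N deletion spores of the selected mating type are plated, a fraction p inherit the plasmid, and a fraction v of those form visible colonies. With background B, the expected count is Npv + B. If rescue is weak, Npv can vanish within the variation in B. A working native control has its own v and cannot exclude this.

Separating spores removes that ambiguity, so dissect every plating negative, with both controls, and allow a week on nonselective medium. Each tetrad contains two wild-type and two deletion spores. A third survivor, however small, therefore suggests rescue. Since p is below one, four survivors are not required. Call complementation when spores recur that are G418-resistant, Ura-positive, and 5-FOA-sensitive.

Both genotypes inherit plasmids about equally, so fifteen plasmid-bearing wild-type spores imply about fifteen opportunities for rescue. Finding none then supports a negative, provided the native gene rescues and empty vector does not.

Plating may miss roughly a third of rescues, native ones included. Background is an unproven explanation, and laboratories' findings conflict, so check what fraction of your own rescues appear only in tetrads.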